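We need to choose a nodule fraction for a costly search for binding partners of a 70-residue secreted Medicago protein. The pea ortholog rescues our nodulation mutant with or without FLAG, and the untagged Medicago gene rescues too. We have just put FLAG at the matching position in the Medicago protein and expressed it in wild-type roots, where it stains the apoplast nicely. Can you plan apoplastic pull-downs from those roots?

First test that fusion in the mutant, counting nodules against wild type, mutant and untagged complement. Pea's tolerance of FLAG may not carry over, and an inactive protein can reach the apoplast yet miss its partners. Build a Strep version and move FLAG to the other end now, in case rescue is absent. Use whichever rescues. Failing that, use tagged pea as a declared surrogate. Before committing to the apoplast, locate the untagged Medicago protein by blotting fractions with its own antibody, including compartment and leakage markers. Then book the mass spectrometry.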